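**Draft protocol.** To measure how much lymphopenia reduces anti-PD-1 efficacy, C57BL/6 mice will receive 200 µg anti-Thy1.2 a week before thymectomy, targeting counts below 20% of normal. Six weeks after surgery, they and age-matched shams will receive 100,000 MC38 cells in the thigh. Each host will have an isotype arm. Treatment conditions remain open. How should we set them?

**Comments.** Unequal baseline growth is the obvious worry, but each host's isotype arm accounts for it.

The open choice sets the assay's difficulty. Unequal systems look equal whenever both cope or both are overwhelmed. Just-palpable MC38 can respond despite depletion, while advanced tumors may resist even in shams, so anti-PD-1 alone could make severe lymphopenia seem costless. Findings with larger tumors vary by laboratory, so locate the useful range yourselves:

1. Pilot antibody alone in both hosts at several sizes, including 100–200 mm³. Keep any size that separates them.
2. If none does, give all arms 12 Gy locally, with the body shielded, and 4 mg/kg intraperitoneal cisplatin at 100–150 mm³.
3. Give 10 mg/kg antibody or isotype 2, 5 and 8 days later. On sparse evidence, only shams should benefit.
4. Proceed to the full comparison only if shams show temporary slowing from chemoradiotherapy and a clear further gain from antibody.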